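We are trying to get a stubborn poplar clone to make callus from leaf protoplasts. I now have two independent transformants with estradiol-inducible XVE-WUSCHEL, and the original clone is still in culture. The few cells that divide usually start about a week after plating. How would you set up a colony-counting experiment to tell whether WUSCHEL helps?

Build it around comparisons with the original clone. XVE may leak enough WUSCHEL to affect growth, so comparing a transformant only with its own solvent control could hide a real improvement.

Isolate all three genotypes together and plate them at one density in your standard medium. Keep an untreated well of each. Give other wells vehicle or 0.1, 1 or 5 µM estradiol, holding DMSO at 0.1%. Dose one series at plating and another around day 6, since induction shortly before division can work better. Evidence for these settings is thin and comes from another gene and species, so let your counts refine them.

Score colonies per protoplast plated on one fixed day, using three separate isolations as blocks. Test each transformant against the parent under every matching treatment, including untreated and vehicle, with a multiple-testing correction.

Finally, plot efficiency against WUSCHEL transcript measured by RT-qPCR. If both uninduced lines show extra transcript and extra colonies, leakage is probably helping. If they match the parent on both measures, you can trust induced versus vehicle.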